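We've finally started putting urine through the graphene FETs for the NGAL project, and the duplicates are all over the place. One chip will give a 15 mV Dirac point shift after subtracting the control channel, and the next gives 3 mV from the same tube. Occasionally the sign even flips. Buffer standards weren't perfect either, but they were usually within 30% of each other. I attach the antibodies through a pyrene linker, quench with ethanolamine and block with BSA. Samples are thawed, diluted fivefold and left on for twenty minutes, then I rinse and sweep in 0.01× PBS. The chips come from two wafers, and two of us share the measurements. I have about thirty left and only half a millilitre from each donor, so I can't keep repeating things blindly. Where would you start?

I'd start with the rinse and readout. In 0.01× PBS, around 1% carryover of a PBS-diluted sample doubles the ionic strength, and uneven rinsing between channels could flip the subtracted signal.

1. Before using more chips, plot the raw sensing and control shifts by wafer, operator and run order. Operator differences suggest handling, while wafer differences call for separate calibrations. Check gate leakage and hysteresis too.
2. Make a practice pool from fresh volunteer urine. Thaw aliquots identically, mix, spin at about 2,000 g for ten minutes and dilute in full-strength PBS, since sediment and pH add variation.
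3. Standardise on three rinses, fresh reading buffer, a fixed settling time and one sweep direction. Never let the channels dry.
4. Spend eight chips, two per wafer and operator combination. Run three buffer blanks, three exposures to the pool, then an NGAL spike.

If the blanks jump, fix the rinsing or reference electrode. If both channels shift on first meeting urine and then settle, condition every chip in low-NGAL urine before taking its baseline. Continued shifting suggests fouling, so try tenfold dilution with 0.1% BSA. If only the spike response varies, suspect antibody coupling and use fresh linker in dry solvent.

Return to donor samples once duplicates approach your 30% buffer agreement. Split them into 50 µL aliquots at the next thaw, reserving one for ELISA as a check and fallback.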